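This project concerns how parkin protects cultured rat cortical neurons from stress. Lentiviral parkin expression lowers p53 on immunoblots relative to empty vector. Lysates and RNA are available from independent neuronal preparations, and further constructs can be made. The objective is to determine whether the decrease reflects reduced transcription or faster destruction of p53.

The primary comparison will include empty vector (EV), wild-type parkin (WT), and catalytically intact parkin bearing an N-terminal nuclear export signal (NES). Catalytic cysteine mutants will not decide the mechanism, because they can also lose repression and thereby exaggerate degradation.

Cultures will qualify for analysis once imaging and fractionation show nuclear depletion and WT has been titrated to the fusion's abundance. Because the design is unvalidated in neurons, we will also require that any mRNA repression by WT disappears with NES.

The endpoint will be R = (EV − NES)/(EV − WT), calculated from normalized p53 bands within each preparation. Values around zero will support repression. Intermediate values will indicate mixed control or incomplete export. Values around one or higher will indicate a sufficient cytoplasmic mechanism, with probable dual control if WT also lowers the transcript.

Final assignments will require promoter occupancy and binding-site reporter assays for repression, or co-immunoprecipitation and half-life measurements for degradation. Evidence that parkin degrades p53 within the nucleus will invalidate the separation.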